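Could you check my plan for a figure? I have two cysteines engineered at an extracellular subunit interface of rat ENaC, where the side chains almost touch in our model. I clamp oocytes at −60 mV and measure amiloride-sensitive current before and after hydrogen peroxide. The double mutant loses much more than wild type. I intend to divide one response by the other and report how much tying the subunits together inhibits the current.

That ratio may overstate the effect, because peroxide can strongly inhibit through one unpaired cysteine. Test both single mutants: extra loss that DTT cannot reverse signals this side reaction.

Then give fresh oocytes of all four constructs 1 µM copper sulfate for about 40 seconds, which can link the pair while sparing the controls. Start with wild type, since these conditions rest on one pair and copper sensitivity varies between species. Look for a change confined to the double mutant that survives washing and reverses with 10 mM DTT. Take your number from whichever reagent disturbs the controls least.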